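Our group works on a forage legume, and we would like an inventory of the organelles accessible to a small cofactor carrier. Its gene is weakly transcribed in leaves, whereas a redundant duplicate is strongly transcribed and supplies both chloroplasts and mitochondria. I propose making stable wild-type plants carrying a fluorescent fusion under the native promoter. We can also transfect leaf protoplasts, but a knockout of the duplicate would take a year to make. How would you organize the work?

Start in protoplasts, and add a strong-promoter fusion. Your proposed plants could leave an entire organelle off the inventory. In Arabidopsis leaf protoplasts, native-promoter BOLA1-GFP labels only plastids until its abundant paralog BOLA4 is knocked out, when mitochondria appear too. A strong promoter also reveals them in wild type. Stable seedlings are less informative, with the native-promoter fusion undetectable anywhere in wild type.

Because your knockout would take a year, first compare native-promoter and strong-promoter fusions in wild-type protoplasts. Include the tagged duplicate as a positive control. Stain mitochondria, set background from dye-only cells, and expose for the faint compartment. Judge overlap in single confocal sections and record the fraction of positive cells.

If a knockout becomes available, transfect it and wild type in parallel with the native-promoter fusion at matched imaging settings. Neither intervention establishes the normal distribution, so examine purified wild-type organelles before making that claim.

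Postpone the stable plants, run the two-promoter comparison now, and write the revealing condition beside every organelle in your inventory.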